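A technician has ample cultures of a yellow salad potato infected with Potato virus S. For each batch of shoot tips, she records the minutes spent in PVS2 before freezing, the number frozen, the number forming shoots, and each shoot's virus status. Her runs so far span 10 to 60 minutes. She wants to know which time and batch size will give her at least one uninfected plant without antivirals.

A tip succeeds only if enough meristem cells live to build a shoot and no infected cells pass virus into it. Let r(t) be the fraction regrowing after exposure t and freezing, and c(t) the clean fraction of those shoots. The yield per tip is y = r(t)c(t).

Maximizing r is useless wherever c is near zero. For virus S, expect that at short, optimal and moderately long exposures, and also without freezing. The clean fraction appears to rise only when prolonged exposure has almost abolished regrowth, perhaps because osmotic, chemical and freezing injuries together kill the last infected cells. She should therefore lengthen t until r is only about 0.03–0.05.

For n independent tips, the probability of no clean plant is (1−y)^n. Setting this to 0.05 gives n = ln(0.05)/ln(1−y). Supposing r = 0.03 and c = 0.4, y is 0.012 and n is about 250. The procedure follows from this.

1. Prepare 1 mm apical tips with 0.3 M sucrose for 24 hours and then 0.7 M for 16 hours.
2. Expose separate lots to PVS2 at 22°C for 120, 135 and 150 minutes. The spacing is close because r falls abruptly.
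3. Immerse them on foil in liquid nitrogen for an hour, then transfer to 1.2 M sucrose prewarmed to 40°C for 20 minutes at room temperature.
4. Rest them on 0.6 M sucrose overnight before plating on recovery medium, and exclude light for a week.
5. Estimate r from organized shoots alone, since counting living tips greatly inflates it. Treat more than n tips at the time that meets the target.
6. Measure c by RT-qPCR on every regenerant at three months, confirming negatives after another three in the greenhouse.

The mechanism is conjectural and the target rests on sparse evidence, so the last step is her check that it holds for this cultivar.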